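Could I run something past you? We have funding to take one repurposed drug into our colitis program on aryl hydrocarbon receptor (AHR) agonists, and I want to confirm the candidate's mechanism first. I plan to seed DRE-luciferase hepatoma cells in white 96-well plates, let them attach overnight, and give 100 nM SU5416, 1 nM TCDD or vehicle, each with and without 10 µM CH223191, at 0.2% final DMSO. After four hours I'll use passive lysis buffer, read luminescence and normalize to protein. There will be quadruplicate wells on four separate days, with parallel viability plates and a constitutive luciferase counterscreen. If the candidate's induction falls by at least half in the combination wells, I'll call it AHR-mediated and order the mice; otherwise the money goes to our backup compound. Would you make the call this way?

Our funding decision rests on two links: the reporter must reflect AHR activity, and the antagonist must block that activity whichever ligand is driving it.

The first link looks secure. SU5416 is a kinase inhibitor, so we might worry about toxicity or direct effects on luciferase, but 100 nM for four hours is mild, and the viability plates and constitutive counterscreen cover both. It is also colored, although little should remain in the lysate at that concentration. Four hours allows reporter induction while limiting metabolic loss, and matched 0.2% DMSO is unlikely to distort the comparison.

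The second link is weaker. CH223191 became the standard antagonist because it blocks TCDD, and its effectiveness depends on the agonist. It works well against halogenated aromatic hydrocarbons but can be much weaker against other structural classes, probably because they occupy the binding pocket differently. SU5416 is an oxindole bearing a pyrrole, structurally far from a dioxin. We therefore cannot assume that 10 µM will halve its response, even if that response runs entirely through AHR. Labs have reported conflicting results on how far SU5416 escapes this antagonist. A hundredfold molar excess does not settle this, since competition also depends on affinity and binding mode.

The TCDD control would make this failure look convincing. We could see TCDD blocked cleanly, SU5416 barely affected and every viability check passed, then abandon a true agonist on four consistent runs. That control only shows that the antagonist works against TCDD. Strong inhibition of SU5416 would support the mechanism, but weak inhibition would be ambiguous, and the current rule treats it as a rejection.

I would make one change before deciding: base the call on genetic loss of AHR, comparing the reporter line with an AHR knockout or well-verified knockdown, with TCDD confirming loss of function. If SU5416 induction disappears, we order the mice regardless of the CH223191 result. I cannot be sure that the antagonist would fail here, but I am confident that the risk of wrongly discarding the candidate justifies this change.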